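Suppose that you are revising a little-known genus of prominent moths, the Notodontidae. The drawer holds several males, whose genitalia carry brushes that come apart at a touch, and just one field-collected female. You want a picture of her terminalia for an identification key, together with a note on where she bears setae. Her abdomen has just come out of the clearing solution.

Pictures like these normally come from abdomens that have been brushed and stretched, so they show only what stayed in place. In mimallonid moths, stretching can dislodge most of the loose, apparently male setae held in a female's pouches. That loss is barely documented, so let your own specimen tell you whether it applies. Inspect and photograph her retracted, before brushing or flushing. Then extend her gently, keep whatever falls out, and photograph her again. Check those setae against the male brushes before treating any as a female character.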